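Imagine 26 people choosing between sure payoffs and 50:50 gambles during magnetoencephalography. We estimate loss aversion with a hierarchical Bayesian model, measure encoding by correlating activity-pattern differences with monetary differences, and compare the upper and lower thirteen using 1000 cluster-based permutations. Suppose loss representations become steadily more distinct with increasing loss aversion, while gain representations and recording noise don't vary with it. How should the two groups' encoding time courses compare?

I picture myself in the scanner, reading the amounts, weighing the possible loss, choosing and waiting for the next offer. If I am strongly loss averse, two different losses evoke more widely separated patterns while I evaluate them. Over many minutes I may tire or choose more automatically, but each offer makes me value it afresh, so I should still be in the relevant state when measured. Fatigue would have to strike loss-averse people much harder to erase the difference, and nothing suggests that.

I also wonder whether correlation hides the effect, since stretching every pattern distance equally leaves it unchanged. Here, though, the signal grows against fixed noise, so the correlation rises. It would stall only near ceiling, which is unlikely with noisy magnetoencephalography. Stronger loss signals could dilute gain correlations computed from the same distances, but only appreciably if losses explained much of their variance, which is also unlikely.

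I therefore expect the more loss-averse thirteen to show stronger loss encoding during the period when losses are represented, with similar prestimulus baselines and roughly overlapping gain curves. Whether the loss difference yields a significant cluster depends on its size, and the cluster's edges would not establish precise onset or duration.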